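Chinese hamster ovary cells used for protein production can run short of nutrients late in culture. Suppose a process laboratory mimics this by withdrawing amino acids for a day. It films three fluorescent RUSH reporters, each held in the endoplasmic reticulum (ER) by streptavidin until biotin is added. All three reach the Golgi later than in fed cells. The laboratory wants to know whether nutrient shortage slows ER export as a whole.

Add a cargo released by a different mechanism and an endogenous cargo that needs no release. RUSH arrival times include biotin uptake and unhooking, so a treatment that slows either can delay all three reporters without changing export. After prolonged starvation, the other two assays can look normal while RUSH stays slow.

1. Prepare fed, 2-hour-starved and 24-hour-starved cells for every assay. The brief treatment checks whether each can detect slowing.

2. Alongside RUSH, express a fluorescent secretory cargo fused to self-aggregating mutant FKBP. Release it with 50 µM synthetic FKBP ligand (SLF). Deliver both triggers in each condition's own medium to avoid refeeding.

3. Measure Golgi intensity G about every minute until it peaks, using a Golgi marker because starvation fragments the organelle. Fit (G − Gbaseline)/(Gmax − Gbaseline) to 1 − exp(−kt), adding a lag if the residuals require one. The half-time is ln(2)/k.

4. Knock a SNAP-tag into the native ERGIC-53 locus, label the protein and image every few seconds under inclined illumination. Align new peripheral puncta at their appearance and compare initial intensity slopes. This is a proxy for export, since ERGIC-53 also recycles.

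5. Begin with about 20 cells per condition and three independent experiments. Report starved-to-fed ratios with confidence intervals for each assay separately.

Conclude that export slows generally only if all three assays agree. COPII abundance and exit-site counts cannot settle the matter, because both can fall while transport recovers.

A delay confined to RUSH is specific to those cargoes or that assay. Two sensible but untested checks are to raise biotin until the kinetics stop changing in each condition and to put one cargo in both release systems. A delay that follows the release system suggests an artefact. Evidence for recovery by 24 hours is narrow, so establish the time course in your hamster cells.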